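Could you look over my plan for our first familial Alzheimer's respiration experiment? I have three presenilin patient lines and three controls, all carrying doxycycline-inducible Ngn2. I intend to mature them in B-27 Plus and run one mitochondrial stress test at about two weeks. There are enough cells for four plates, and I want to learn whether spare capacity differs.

Change the supplement first, since antioxidant-rich medium can make mutant spare capacity look normal.

1. When doxycycline ends on day 5, put all six lines into Neurobasal Plus with 2% B-27 minus antioxidants. This is your primary arm. Include 1% CultureOne, 1% GlutaMAX, BDNF and GDNF at 20 ng/mL each, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Feed every three days.

2. On each plate, reserve wells that differ only in receiving complete B-27. Not every lab sees this effect, and these wells test it in yours.

3. Run two plates on day 12 and two on day 20. Your Ngn2-only cells may not separate until the second run. Adding miR-9/9* and miR-124 can bring that forward to the first.

4. Inject 1 µM oligomycin, FCCP titrated around 0.5 µM, then 0.5 µM rotenone/antimycin A. Subtract the final rate from the FCCP and last baseline rates, then divide maximal by basal.

Check nuclear counts and maturation markers, and describe any deficit as vulnerability under reduced antioxidant support.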